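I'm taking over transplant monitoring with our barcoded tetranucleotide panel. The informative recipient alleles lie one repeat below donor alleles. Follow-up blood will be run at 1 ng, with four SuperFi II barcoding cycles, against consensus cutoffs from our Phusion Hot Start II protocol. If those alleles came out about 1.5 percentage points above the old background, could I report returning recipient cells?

I'd be subtracting one method's background from another method's signal. Any extra error in the new method then counts as a finding, and similar specifications are no protection if they describe another sort of error.

Donor molecules that slip by one repeat during copying land exactly on these recipient alleles. Extra stutter would thus suggest recipient cells in a patient who has none, so I couldn't report it yet.

Although both polymerases proofread and have DNA-binding domains, SuperFi II stutters about twice as much on this panel, for reasons unknown. That is enough to explain the entire rise. Four barcoding cycles can count for more than the whole adapter enzyme choice, and consensus preserves the gap. I'll run pure donor DNA with the current SuperFi II lot and unchanged adapter PCR, measure consensus stutter at each locus, and judge the follow-up blood against new cutoffs.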